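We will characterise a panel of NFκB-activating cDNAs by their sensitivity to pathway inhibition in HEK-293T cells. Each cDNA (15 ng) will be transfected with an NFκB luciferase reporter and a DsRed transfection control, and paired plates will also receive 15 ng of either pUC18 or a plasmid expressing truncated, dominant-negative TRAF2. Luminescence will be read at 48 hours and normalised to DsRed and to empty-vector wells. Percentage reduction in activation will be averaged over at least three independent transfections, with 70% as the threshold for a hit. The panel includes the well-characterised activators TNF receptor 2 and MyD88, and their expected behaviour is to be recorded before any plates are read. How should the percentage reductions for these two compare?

TNF receptor 2 should show much the larger reduction and is expected to pass the 70% threshold. MyD88 should show little reduction and remain well below it.

TNF receptor 2 activates NFκB by recruiting TRAF2 directly to its cytoplasmic tail. Truncated TRAF2 retains the receptor-binding domain but lacks the RING region needed for signalling, so it displaces the endogenous protein and blocks activation. MyD88 signals through the IRAK kinases and TRAF6, and does not require TRAF2.

We considered whether the truncated protein might also inhibit TRAF6 and make MyD88 appear TRAF2-dependent. To do so, it would have to occupy TRAF6 docking sites or trap most of the TRAF6 in inactive complexes. The two TRAF domains recognise different peptide motifs, so TRAF2 competes poorly for the sites on IRAKs, and TRAF2 pairs mainly with itself and TRAF1. The inhibitor plasmid is also used at a modest dose, equal to that of the activator. Cross-inhibition is therefore unlikely to approach 70%, and the prediction stands.

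For each cDNA, the reduction will be calculated as 100 × (1 − activation with dominant-negative TRAF2 ÷ activation with pUC18), using normalised values, and averaged across transfections. TNF receptor 2 is recorded as the expected hit and MyD88 as the expected non-hit. With those two behaving as predicted, other cDNAs reaching 70% will be classed as sensitive to TRAF2 inhibition, consistent with acting at or upstream of TRAF2.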